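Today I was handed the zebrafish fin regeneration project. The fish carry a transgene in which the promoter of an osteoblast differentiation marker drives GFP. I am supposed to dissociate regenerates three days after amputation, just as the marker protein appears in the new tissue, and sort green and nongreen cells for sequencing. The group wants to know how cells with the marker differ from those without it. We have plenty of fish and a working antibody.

I cannot assume that nongreen means marker-negative, because a reporter can trail a newly expressed protein and hide positive cells in my comparator. This line may have no lag, so I will co-stain day-3 cells for GFP and the protein. I need agreement in both directions, especially the share of protein-positive cells that are green. If both exceed about 90% and under 10% of nongreen cells contain the protein, I will sort on GFP. Otherwise, I will sort fixed cells on the antibody after testing RNA quality, or validate a later day.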